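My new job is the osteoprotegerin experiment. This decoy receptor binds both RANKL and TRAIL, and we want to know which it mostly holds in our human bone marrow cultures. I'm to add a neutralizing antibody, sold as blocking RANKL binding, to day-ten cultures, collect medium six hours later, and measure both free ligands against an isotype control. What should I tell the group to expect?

I notice that I won't measure anything bound. I'll see only what comes loose, and I'm relying on one tool to loosen two different things equally. Ignoring turnover, each increase is the bound amount times the share released. Unless those shares match, ranking the increases needn't rank the bound amounts.

So if RANKL climbs and TRAIL doesn't, I might call this a RANKL-only decoy while a large TRAIL pool sits untouched. It could also go the other way, since the label promises only to block binding. I can't predict the pattern. Selective release is known for an antibody against another decoy, FLT-1, which frees mouse VEGF-A but not detectably PlGF-2. That is one antibody on immobilized receptor, with no known mechanism, so for mine it's just a suspicion.

Still, neutralization can leave one ligand attached while releasing another, and overlapping sites wouldn't rule that out. I'll tell the group that an unchanged level can't be interpreted until I've tested that ligand on ready-made complexes. I'll coat and block osteoprotegerin wells, then load RANKL or TRAIL, trying 2 ng/ml for two hours and adjusting for a clear, unsaturated signal. Next come six hours with antibody or isotype around our culture dose, with ligand held constant, followed by washing and detection of what's left. If either ligand won't budge, I'll measure its complexes directly.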